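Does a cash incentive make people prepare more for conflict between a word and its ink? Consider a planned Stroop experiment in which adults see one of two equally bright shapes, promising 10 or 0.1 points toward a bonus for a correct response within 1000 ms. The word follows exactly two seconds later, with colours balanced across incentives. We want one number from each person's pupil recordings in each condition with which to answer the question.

Start from what happens in this task: larger incentives make dilation faster around the word. Approximate a participant's mean trace there as p(t) = a + bt, with t = 0 at word onset.

Subtracting a pre-cue baseline B from a pre-target window centred at time u gives (a − B) + bu. This mixes the local rate with the net change across the whole delay. A difference in b need not appear in that sum, and in this task the sum shows no reward effect.

Least squares isolates the rate:

b = Σ(t − mean t)(p − mean p) / Σ(t − mean t)².

Take the sums over samples from −700 to +300 ms. Any constant baseline cancels.

Now subtract the mean of the last 500 ms before the word from size at +25 ms. With time in seconds, the result is (a + 0.025b) − (a − 0.250b) = 0.275b. The level cancels here too, and this size measure does detect the reward effect, so an explicit rate is not essential.

We therefore compute b per person and incentive, and use the paired difference as our main test.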